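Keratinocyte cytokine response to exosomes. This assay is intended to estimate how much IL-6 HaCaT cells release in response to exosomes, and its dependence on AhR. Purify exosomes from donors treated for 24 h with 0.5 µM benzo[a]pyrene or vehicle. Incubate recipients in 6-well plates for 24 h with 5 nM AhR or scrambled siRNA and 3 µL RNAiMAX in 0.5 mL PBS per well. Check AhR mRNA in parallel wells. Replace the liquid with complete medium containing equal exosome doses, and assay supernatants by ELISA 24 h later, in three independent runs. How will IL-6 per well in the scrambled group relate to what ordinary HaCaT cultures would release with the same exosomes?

If I imagine getting a misleading IL-6 value despite good knockdown, I look first for something that both siRNA groups experienced and ordinary cultures didn't. Transfection toxicity is one candidate, but 5 nM siRNA and 3 µL RNAiMAX are modest amounts. Even in this small volume, I would expect only minor harm from them in proper medium.

The liquid itself worries me much more. As written, the cells spend 24 hours in PBS, without glucose, amino acids or serum, and, in the standard formulation, without the calcium and magnesium needed for adhesion. HaCaT cells tolerate a rinse, but over a day I expect extensive rounding, detachment and death. Half a millilitre is also only about 0.5 mm deep in these wells, so the centres may dry. Replacing the liquid then discards the detached cells. The mRNA check could miss this, because AhR normalised to a housekeeping gene in the survivors can still look reduced, and the scrambled control suffers the same injury.

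I expect IL-6 per well in the scrambled group to be well below that of ordinary cultures given the same exosomes, possibly near the detection limit. Stressed survivors might release more per cell, but probably not enough to offset the loss, and their AhR dependence would not represent healthy cells. I would form the complexes in Opti-MEM, add them to cells in about 2 mL of culture medium, and compare viable cell numbers and IL-6 with untransfected wells, with and without exosomes.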